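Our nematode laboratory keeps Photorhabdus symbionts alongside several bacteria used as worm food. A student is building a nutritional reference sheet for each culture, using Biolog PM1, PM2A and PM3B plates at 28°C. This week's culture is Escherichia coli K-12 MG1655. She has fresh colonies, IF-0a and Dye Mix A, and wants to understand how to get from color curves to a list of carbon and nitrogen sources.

Match the fluid to the organism first, which here means keeping IF-0a. The reason follows from how a well develops color.

Respiring cells reduce a tetrazolium dye, and the colored product accumulates. Before the dye becomes limiting, the reading is approximately S(t) = B(t) + R(t), where B is background and R is the color due to the test substrate. The negative control estimates B, so subtracting it estimates R.

A small R indicates poor substrate use only if the fluid permits respiration and the other nutrients are usable. Those conditions can fail with Photorhabdus, which IF-0a reportedly inhibits and whose tested strains could not use inorganic nitrogen. That genus calls for ammonium-free M9, with a little Casamino Acids for carbon plates or mannose for nitrogen plates. This culture is E. coli K-12, which respires in IF-0a and assimilates ammonium, so the ordinary procedure applies.

1. Suspend fresh colonies in IF-0a, and prepare a final inoculum at 85% transmittance with 1× Dye Mix A. A consistent density makes the plates comparable.
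2. Use this directly for PM1 and PM2A, where the wells provide the test carbon.
3. For PM3B, include the standard 20 mM sodium succinate and 2 µM ferric citrate, so that the response depends on the nitrogen source.
4. Pipette 100 µL into each well of three plates per type. Incubate at 28°C and record at 15-minute intervals for 48 hours.
5. Confirm that glucose on PM1 and ammonia on PM3B rise clearly above their negative controls.
6. Subtract each plate's negative control curve from its other curves, and accept substrates whose differences are consistently positive beyond replicate scatter.

The resulting list describes respiration. Any claim that a compound supports growth needs a separate growth measurement.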